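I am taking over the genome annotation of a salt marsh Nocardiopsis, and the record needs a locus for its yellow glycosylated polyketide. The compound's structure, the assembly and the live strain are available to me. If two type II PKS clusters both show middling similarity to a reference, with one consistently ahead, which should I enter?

Being ahead won't settle it. In Streptomyces, griseusin's true cluster can lag on all core genes while only its competitor's best hits include a related molecule's pathway. Reports vary between labs, and mine is another genus, so I'll test which ketosynthase transcript follows the compound in matched producing and nonproducing cultures.

For a starting guess, I'll locate genes for its distinctive sugar by tblastn. If they accompany just one minimal PKS, I'll suppose that cluster makes everything. Provided expression agrees, it goes into the record as the putative source, even from second place.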